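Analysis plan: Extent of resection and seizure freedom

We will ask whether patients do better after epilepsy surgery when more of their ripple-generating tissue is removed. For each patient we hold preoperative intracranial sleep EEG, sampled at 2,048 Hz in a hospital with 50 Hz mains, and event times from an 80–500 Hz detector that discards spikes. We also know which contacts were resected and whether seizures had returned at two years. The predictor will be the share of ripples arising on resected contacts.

The predictor depends on which events count as ripples, and detection alone cannot settle that. Short gamma bursts are spectrally broad enough to cross a steep 80 Hz edge, and spike rejection keeps them because they are real oscillations. They may form around a fifth of events. If they favor different contacts from ripples, they will shift the resected share.

1. We will extract one second of unfiltered EEG centered on each detection. The filtered trace, which conceals low peaks, will supply only timing through its Hilbert envelope.
2. We will compute a Stockwell transform (Gaussian window, standard deviation 1/f seconds) and take the power spectrum at the envelope maximum.
3. We will locate the peak within 60–500 Hz. Starting below the detection band is essential. Peaks above 500 Hz will prompt artifact review.
4. We will find the minimum between 40 Hz and the peak, then the nearest local maximum below that trough. Throughout the envelope's half-maximum width, trough power must stay below 0.8 times peak power, and peak power above 0.5 times the lower maximum. These thresholds have little validation, so we will calibrate them on visually reviewed events, blind to outcome.
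5. We will report channel rates for gamma (under 80 Hz), ripples (80 to under 250 Hz) and fast ripples (250–500 Hz), checking for second peaks that reveal accompanying fast ripples.
6. We will plot each patient's peak frequencies and record the gamma fraction. If values pile up or stop abruptly at 60 Hz, we will lower both floors as line noise allows. Borderline estimates will be compared with raw cycle spacing.
7. We will divide the summed ripple rate on resected contacts by that on all contacts and relate this to seizure freedom by logistic regression.

A secondary model will pool all three classes, since gamma may also mark epileptic tissue and excluding it is not known to improve localization.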